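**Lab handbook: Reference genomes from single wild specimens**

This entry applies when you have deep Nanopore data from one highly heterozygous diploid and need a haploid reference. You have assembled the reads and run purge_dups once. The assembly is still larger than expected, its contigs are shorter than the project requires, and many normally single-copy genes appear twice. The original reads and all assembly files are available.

Remove the reads that belong to the flagged haplotigs, or redundant allelic contigs, and assemble again from the beginning. Differences between haplotypes split contigs during assembly. Deleting contigs afterwards leaves those splits, whereas withholding reads removes their cause.

1. **Confirm suitability.** Half your coverage must be enough to assemble, since filtered regions retain about that much. Do not proceed if you need both haplotypes, because the product is a mosaic.
2. **Log size, contig N50, and complete and duplicated BUSCO percentages.** Later rounds need a baseline.
3. **Align the current reads to all contigs with LAST, then last-split.** Include the haplotigs, or their reads will land on the retained allele and escape removal.
4. **Exclude reads placed on haplotigs.** Keep all others, including unaligned reads, which may hold missing sequence. Excluding split reads whose aligned bases lie mostly in haplotigs is sensible but untested.
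5. **Start a new Flye assembly.** This is where contiguity improves, because the graph has fewer forks.
6. **Run purge_dups with cutoffs reset from the new histogram.** Correctly filtered sequence now has half depth, so that depth alone is no reason to purge it.
7. **Repeat steps 2–6 until no haplotigs are found.** Archive every assembly, since later rounds can be worse.
8. **Select the best balance of contiguity and low duplication.** Disqualify rounds that lose appreciable completeness. Compare with the draft and close relatives under identical settings, because fast-evolving animals may score only about 65% even when well assembled.
9. **Map the unfiltered reads, then polish.** Depth should be mostly full if each locus appears once. Hemizygous sex-specific regions and alleles too divergent to align are exceptions.

Experience is limited to a few small tunicate genomes, with no benchmark against purging plus long-read scaffolding. Always report your gain over the once-purged draft.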